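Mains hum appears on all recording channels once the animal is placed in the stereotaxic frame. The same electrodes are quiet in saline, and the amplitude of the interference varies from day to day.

Most likely the animal is making electrical contact with the frame through the ear bars or bite bar. That either creates a ground loop or couples in hum from a floating frame, and changing dampness at the contacts would explain the daily variation.

With the animal out, check continuity between the frame and amplifier ground. If there is none, add a single wire to that ground. If they are already connected, look for a second route to earth through the table, drill or manipulator and remove it. Nonconductive ear bars and an insulated bite bar also break the path.

Next most likely is a poor reference or animal ground, which saline hides because everything makes excellent contact. Use a firm skull screw touching dura or a freshly chlorided silver wire in moist tissue, and try tying reference to ground.

The other candidate is the heating pad, which is the quickest to test, so try it first. Unplug it at the wall briefly, then do the same for the temperature probe and lamps while watching the 50 or 60 Hz peak. If the pad is responsible, use a DC or circulating water version.

You can troubleshoot without an animal by clamping saline-soaked gauze between the ear bars. If hum persists, shorten the headstage leads and add a grounded Faraday cage before resorting to a notch filter.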